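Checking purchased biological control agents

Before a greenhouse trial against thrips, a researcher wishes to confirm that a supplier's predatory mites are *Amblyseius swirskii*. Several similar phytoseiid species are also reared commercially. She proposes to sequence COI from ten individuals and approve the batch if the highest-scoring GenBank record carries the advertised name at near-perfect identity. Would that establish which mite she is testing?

Identity alone cannot establish it. In ticks, at least, an exact match can misname a specimen: *Ixodes acuminatus* 16S matches a mitogenome attributed to *I. ricinus*. Perhaps that record is erroneous, or perhaps its donor carried foreign mitochondria. The researcher should align her COI amplicons with the same region from their top hits and several independently identified records of every plausible phytoseiid, then construct a bootstrapped maximum-likelihood tree. She should approve the batch if queries and hits cluster with *A. swirskii* and no candidate is missing. Failing that, she should withhold approval until slide-mounted mites and a second marker support the name.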